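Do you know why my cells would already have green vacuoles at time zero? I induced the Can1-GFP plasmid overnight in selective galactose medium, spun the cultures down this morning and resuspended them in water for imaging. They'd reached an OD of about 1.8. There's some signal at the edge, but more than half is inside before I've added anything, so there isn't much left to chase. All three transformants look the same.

Most likely the cultures were too dense and induced for too long. Can1 is sent to the vacuole as nutrients run down, and GFP resists degradation there, so you're seeing a whole night's turnover. Three matching transformants point to the conditions rather than a bad clone.

I'd change these, in order of importance:

1. Induce briefly in young cells. Grow overnight in selective medium with 2% raffinose, dilute to an OD of 0.1 to 0.2, and add 2% galactose at about 0.3 to 0.4. Induce for 1.5 to 2 hours, then add 2% glucose for 30 to 60 minutes so that synthesis stops and the remaining protein reaches the surface.
2. Image in medium. Water starves the cells and can trigger endocytosis while they wait. Let them settle on concanavalin A-coated glass in their own warm medium and start promptly.
3. Check your dropout mix. Many contain arginine, which drives Can1 internalisation (lysine and histidine may too), so use yeast nitrogen base with only the supplements your strain needs. If turnover stays high, replace ammonium with 0.1% proline. Keep ammonium if you'll be testing adaptor mutants with cycloheximide, though, since on proline the drug may internalise Can1 even without Art1 and Bul1/2.

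To separate the first two, image a dense overnight culture and a briefly induced one, each straight from the flask and after 20 minutes in water. Green vacuoles straight from the overnight flask implicate growth, while an increase in water implicates handling. Set up three starter dilutions the evening before so that one is still in log phase.

Also check that the internal signal really is vacuolar, using CMAC or FM4-64. A ring around the nucleus with a patchy edge suggests ER retention from overexpression, which calls for shorter induction.

If the vacuoles stay bright, try an end3 mutant. Clean rims there mean the protein is being endocytosed, whereas green vacuoles suggest direct sorting from the Golgi. In either case, my fallback would be Can1-GFP expressed from its own promoter in the genome.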